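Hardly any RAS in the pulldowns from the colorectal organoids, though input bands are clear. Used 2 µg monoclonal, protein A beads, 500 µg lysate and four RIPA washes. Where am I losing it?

My best bet is that protein A isn't holding your antibody. It binds mouse IgG1 weakly and most rat IgG poorly, including the classic RAS clone Y13-259. Check the species and isotype first.

On the repeat, save the unbound fraction and first wash, and blot equivalent amounts beside the input, along with the eluate.

- If there's little heavy chain in the eluate, bead capture failed. Switch to 20 to 30 µL of protein G slurry, or add a rabbit bridging antibody.
- If RAS leaves the lysate but appears in the washes, RIPA is too harsh. Use three quick, cold washes in 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM magnesium chloride and 0.1% NP-40.
- If antibody is captured but RAS stays unbound, lyse in that buffer with 1% NP-40 and bind overnight at 4 °C. Failing that, use an IP-validated clone, since yours may only recognise denatured RAS.
- If RAS is depleted but appears nowhere, elute at 95 °C for five minutes in SDS sample buffer.

Your amounts are reasonable, so I'd keep them and change both beads and buffer next time. Remove Matrigel thoroughly, as it inflates the protein reading. RAS also runs just below the light chain, so blot with an antibody from another species and include an isotype control.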